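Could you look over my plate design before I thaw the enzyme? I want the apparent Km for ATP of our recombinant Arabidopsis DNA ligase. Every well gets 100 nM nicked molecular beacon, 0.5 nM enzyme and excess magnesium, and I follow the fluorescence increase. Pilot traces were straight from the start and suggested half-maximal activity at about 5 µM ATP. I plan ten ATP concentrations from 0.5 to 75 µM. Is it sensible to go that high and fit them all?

Yes, use the full range. These assays need a shortened series when the beacon itself is raised to several hundred nanomolar, where its signal may lag and mimic substrate inhibition. You are titrating ATP, while the beacon stays at 100 nM, a level at which your pilot already responds promptly.

Run the ten concentrations in triplicate with a no-ATP control, take the steady initial rates, and fit v = Vmax[ATP]/(Km + [ATP]). Your upper wells will define the plateau. Report the result as an apparent Km for ATP at 100 nM DNA.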